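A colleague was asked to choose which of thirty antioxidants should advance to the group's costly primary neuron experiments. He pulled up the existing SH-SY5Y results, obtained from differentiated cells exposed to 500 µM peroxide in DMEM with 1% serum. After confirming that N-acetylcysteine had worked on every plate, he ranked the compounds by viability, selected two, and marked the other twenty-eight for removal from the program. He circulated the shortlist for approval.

All twenty-eight rejections rest on low-serum DMEM, a medium in which a real protectant can score nothing. Carnosic acid can fail there while protecting strongly in Neurobasal, even when added at the same moment as peroxide. His plate check would not catch such a loss, as N-acetylcysteine performs in both media.

The rejected entries should be relabeled "no protection detected in this medium at this injury level" and retested before the shortlist is approved.

1. Prepare cells by six days of exposure to 10 µM retinoic acid.
2. With one day left before treatment, change to phenol red-free Neurobasal-A supplemented with 0.4% antioxidant-free B27 and antibiotics, omitting serum. This is the essential arm. Add high-glucose DMEM with 1% serum if resources permit.
3. Build a peroxide curve for each arm. Expect his dose to be roughly twice as damaging in Neurobasal, and include matched injury so that extra room for rescue is not mistaken for a medium effect.
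4. Determine compound toxicity for every medium and differentiation state used.
5. Deliver compounds and peroxide together for 24 hours, spacing concentrations closely to catch narrow protective ranges. Put 5 µM carnosic acid beside the 1 mM N-acetylcysteine control.
6. Assay both WST-1 and LDH, with cell-free interference wells. Score each arm as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals. Judge differences between arms by the compound-by-medium interaction.
7. Confirm that carnosic acid protected in Neurobasal, then rank again. If it did not, investigate its stock and the injury level first.

The shortlist may stay the same. The evidence for medium dependence is sparse, and Neurobasal does not uncover everything: edaravone and ebselen can fail in this line in both media despite some activity in primary neurons. Any new ranking applies only to the cells, medium and insult tested, and promises nothing about glutamate injury, oxygen-glucose deprivation or animals.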